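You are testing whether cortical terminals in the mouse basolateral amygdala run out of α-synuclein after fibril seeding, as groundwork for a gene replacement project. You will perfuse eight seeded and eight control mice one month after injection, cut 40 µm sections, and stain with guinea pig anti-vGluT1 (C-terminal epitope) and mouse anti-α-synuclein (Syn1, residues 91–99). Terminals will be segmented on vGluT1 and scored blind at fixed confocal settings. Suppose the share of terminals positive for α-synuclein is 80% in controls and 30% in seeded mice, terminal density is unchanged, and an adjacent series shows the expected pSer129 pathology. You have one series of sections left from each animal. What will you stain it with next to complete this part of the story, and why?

A fall from 80% to 30% is large, and blind scoring at fixed settings makes an imaging bias unlikely. Terminal density is unchanged and segmentation uses vGluT1, so loss of terminals is a poor explanation. Background from a mouse primary on mouse tissue would tend to add signal, and poor penetration into 40 µm sections should affect both groups similarly.

The pSer129 series shows that seeding worked. It is tempting to conclude that inclusions have drawn α-synuclein out of the terminals, and to spend the last sections on another synaptic protein or a consequence of that loss. But so far the loss is of binding by one antibody.

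Syn1 recognises residues 91–99, at the edge of the region that packs into the fibril core. That site is accessible in soluble protein but can become hidden on aggregation. A terminal containing aggregated α-synuclein could therefore look just as negative as an empty one. This risk applies specifically to the seeded mice, and the adjacent pSer129 sections cannot tell you what is inside the Syn1-negative terminals.

The distinction matters for gene replacement. Supplying protein to empty terminals might restore function, whereas supplying it to terminals holding seeds might feed aggregation.

Repeating pSer129 alone would miss unphosphorylated aggregates, and proteinase K would destroy the soluble pool you want to measure. An antibody against the flexible C-terminal tail should see both soluble and fibrillar protein. Truncation can remove the far end of that tail, and phosphorylation can affect binding near residue 129, so an epitope around residues 103–115 is preferable.

I would stain the last series with the same vGluT1 antibody and a rabbit antibody to that region that recognises mouse α-synuclein, then score it as before. First confirm on spare seeded tissue that it labels inclusions. If positivity again falls towards 30%, depletion is well supported. If it stays near control levels, the protein is still there and Syn1 was probably masked. I am confident this is the best use of the sections, though I cannot yet say which result you will get.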